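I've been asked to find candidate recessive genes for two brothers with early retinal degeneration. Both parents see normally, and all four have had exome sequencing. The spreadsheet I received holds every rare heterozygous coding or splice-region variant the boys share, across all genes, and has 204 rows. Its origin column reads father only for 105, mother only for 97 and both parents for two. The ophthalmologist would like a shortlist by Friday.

The usual move is to keep genes with one paternal and one maternal variant. That goes wrong when the caller overlooks a parent's allele, often next to a homopolymer. The children's variant then seems to come from nobody, and its gene vanishes from the results. In that event I would need to hold on to the pair and examine the parental reads.

Could that be happening here? The sheet contains everything the boys share, and 105 plus 97 plus two makes 204. Every row already has a parental call, so no gene can be lost through an allele of unknown origin, and there is nothing to rescue.

I'll use the ordinary filter. I'll group the rows by gene, keep those with at least one father-only and one mother-only variant, and rank them by predicted consequence, population frequency and relevance to the retina. The best pairs will go for Sanger confirmation in all four people. Homozygous changes and deletions aren't in this sheet, so they get their usual separate searches before I send the shortlist.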